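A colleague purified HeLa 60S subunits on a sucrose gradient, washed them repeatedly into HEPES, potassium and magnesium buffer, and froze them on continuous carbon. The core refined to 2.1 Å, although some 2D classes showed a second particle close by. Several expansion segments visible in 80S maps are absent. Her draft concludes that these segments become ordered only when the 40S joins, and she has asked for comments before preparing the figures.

The conclusion needs another preparation first. The washes removed the sucrose, and free subunits handled this way can stick together and lose peripheral order. Neither the carbon nor the sharp core excludes such damage, and the close neighbours are a warning. She should check whether the absent segments share a face that could meet an interface.

Above all, she should repeat the experiment with sucrose retained. One sixfold dilution should bring the pool to 12% sucrose and 90–100 mM KCl, with each diluent concentration calculated as (6 × target − pool)/5. She can then concentrate to about 2 µM without washing and dilute tenfold into sucrose-free grid buffer just before freezing, leaving 1.2%. That figure rests on few preparations, so nearby concentrations deserve screening for clumping and contrast.

She should then compare old and new maps using equal particle counts and the same filter, around 6 Å. If the segments reappear without any 40S, their absence was probably an artefact. If they stay weak, real mobility becomes more plausible.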